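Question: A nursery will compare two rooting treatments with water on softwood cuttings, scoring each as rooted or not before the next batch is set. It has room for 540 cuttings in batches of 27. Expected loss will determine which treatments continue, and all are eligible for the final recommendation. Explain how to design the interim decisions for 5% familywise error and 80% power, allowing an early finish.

Model answer: Replication here depends on earlier outcomes, and a group whose replication ends can still be chosen. Wherever effort follows uncertainty, a sample that is deceptively clear may receive no more effort and escape correction. This is the probable explanation for the raised false-positive rate in patient trials that drop arms by expected loss.

The nursery should suspect the same bias. If nine water controls root badly and the control is discontinued, two worthless treatments could both be recommended. Whether the excess is enough to breach 5% must be found by simulation, because neither a fixed total nor an unchanged final rule excludes it.

The design should be calibrated in order. A single-stage experiment with 540 cuttings must reach 80% power with error below 5%, or the size or required margin needs revising. Dropping is then added, with equal rooting rates and no early finish, and the first stage is enlarged by 27 cuttings at a time until error meets the target. Power is checked with an effective treatment. Only then is the stopping threshold chosen, by replaying both sets of simulations and taking the largest cutoff for expected gain that satisfies both targets. Fresh simulations should confirm the chosen design.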